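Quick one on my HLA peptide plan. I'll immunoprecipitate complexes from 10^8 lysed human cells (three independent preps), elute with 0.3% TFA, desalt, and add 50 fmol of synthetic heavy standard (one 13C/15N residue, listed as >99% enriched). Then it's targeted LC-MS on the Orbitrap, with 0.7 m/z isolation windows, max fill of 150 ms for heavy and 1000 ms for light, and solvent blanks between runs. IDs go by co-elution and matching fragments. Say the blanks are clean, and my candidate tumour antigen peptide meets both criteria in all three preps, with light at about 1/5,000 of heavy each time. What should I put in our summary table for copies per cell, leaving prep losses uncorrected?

I'll do the arithmetic first. One five-thousandth of 50 fmol is 10 amol, or about six million molecules. Across 10^8 cells, that gives 0.06 copies per cell. That isn't impossible with heavy prep losses or presentation by a minority of cells. The unequal fill times shouldn't distort it much, because Orbitrap intensities are normalised for injection time.

But what else could supply 10 amol of light peptide? The standard would need to contain just 0.02% unlabelled material. A specification of >99% enrichment comes nowhere near excluding that. Random incomplete labelling would almost never leave every position in the residue light, but a trace of ordinary amino acid entering the synthesis would, and 200 parts per million is entirely plausible. With a 1000 ms fill, I could well detect it.

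Would any of the checks notice? The contaminant is the very same molecule as the candidate, so it co-elutes and gives matching fragments. Narrow isolation excludes the heavy precursor but admits this one. Solvent blanks argue against carryover, but contain no standard. And the same spike would give the same ratio every time, whereas I'd expect three independent immunoprecipitations to vary somewhat in recovery. That steadiness pushes me further towards the standard as the source.

To settle it, I'd run 50 fmol of the same lot alone, and ideally in an antigen-negative HLA eluate, with identical settings. I'd also run a prep without standard, or with much less. Contamination will stay near 1/5,000 of heavy as the spike changes, while cellular peptide will keep its absolute signal.

So I wouldn't enter 0.06 as a measurement. I'd write "not established; light signal probably from the heavy standard", with a footnote that the total signal corresponds to about 0.06 copies per cell, uncorrected for losses. I'd also withhold the identification until the light signal clearly exceeds the standard-only background.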